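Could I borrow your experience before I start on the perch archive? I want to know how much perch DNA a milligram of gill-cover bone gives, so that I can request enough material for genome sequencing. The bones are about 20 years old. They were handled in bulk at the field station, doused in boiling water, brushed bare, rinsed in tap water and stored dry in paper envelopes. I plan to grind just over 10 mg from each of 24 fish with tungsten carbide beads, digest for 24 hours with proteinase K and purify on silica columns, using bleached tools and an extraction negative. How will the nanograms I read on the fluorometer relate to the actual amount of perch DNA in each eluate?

Let's start with what the fluorometer sees. With a double-stranded DNA dye, we count duplex DNA from any organism, so we need to consider what could add to the perch signal and what could hide it.

First we have foreign DNA, which the extraction negative cannot reveal if it came in on the bone. To double our reading, microbes and handlers would have to contribute as much DNA as the fish. That happens readily in buried bone, but these bones were scalded, stripped of soft tissue and kept dry, leaving little opportunity for growth. Tap water and fingers should add only traces against the DNA inside a 20-year-old bone. Bulk handling could transfer material between fish, which is worth checking in the genotypes, but that is still perch DNA.

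Next we have damage, since single-stranded or very short DNA gives less fluorescence. A brief dousing is much milder than prolonged boiling, and DNA within mineralised tissue is partly protected. We should expect fragmentation, but most pieces retained by a silica column should still bind the dye reasonably well. Any under-reading is likely to be modest.

Finally, some DNA may stay bound to undigested mineral or pass through the column. That lowers our yield per milligram, especially if the digest contains little EDTA, but it does not make the measurement of the eluate wrong.

So we can expect the reading to be a reasonable estimate of the perch DNA in each eluate, probably a little high because of a minority of foreign DNA, provided it is well above the blank and the bones show no mould or damp damage. We multiply concentration by elution volume, divide by the powder mass, and base the request on the lower-yielding fish, with a margin for library losses. Shallow sequencing of a few extracts will give us the exact perch fraction and usable fragment lengths.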